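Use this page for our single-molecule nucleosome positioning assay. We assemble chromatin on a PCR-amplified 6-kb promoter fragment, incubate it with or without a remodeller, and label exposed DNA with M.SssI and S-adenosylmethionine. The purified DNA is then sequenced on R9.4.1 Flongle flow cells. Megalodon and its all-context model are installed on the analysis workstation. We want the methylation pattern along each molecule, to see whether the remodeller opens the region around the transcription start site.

Megalodon is suitable for this assay as installed. Its all-context model becomes unreliable at CpGs when an enzyme such as Hia5 has also put 6mA on the DNA, in which case CpG calling belongs with Nanopolish or nanoHiMe. Our only methyltransferase is M.SssI, which modifies CpG cytosines, and the PCR product starts out unmethylated. There is no 6mA to interfere.

1. Process the raw signal with Megalodon against the fragment's reference, saving per-read modification calls. Site averages would erase the differences between molecules.
2. Retain reads that span the fragment, so that every molecule is assessed over the same region.
3. Extract the CpG probabilities and apply the usual confidence filter. These are the only sites that the enzyme labels.
4. Read methylated stretches as accessible, and unmethylated stretches of around 150 bp as likely nucleosomes. Leave gaps without CpGs unassigned, because they cannot report protection.
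5. Compare the proportion of molecules open at the start site with and without remodeller, using identical settings so that the analysis itself introduces no difference.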